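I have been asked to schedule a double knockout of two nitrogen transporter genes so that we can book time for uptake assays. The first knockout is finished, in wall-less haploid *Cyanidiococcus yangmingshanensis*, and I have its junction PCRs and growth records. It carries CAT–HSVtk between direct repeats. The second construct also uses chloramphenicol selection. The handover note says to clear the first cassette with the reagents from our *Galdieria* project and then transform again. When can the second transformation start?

What catches my eye is that reagents for *Galdieria* are being applied to *Cyanidiococcus*. The drug in that box will be ganciclovir, which works in *G. partita* but hardly restrains this species even when it expresses CAT–HSVtk. Nobody has established why. I would get a healthy culture that was still mostly chloramphenicol resistant, and then I could not select for the second construct at all.

So my first job is to order 5-fluoro-2′-deoxyuridine, listed as 5-FdU or floxuridine. I will spell it out so that nobody substitutes 5-fluorouracil or 5-fluoroorotic acid. HSVtk phosphorylates it to 5-FdUMP, which shuts down thymidylate synthase in cells that keep the cassette.

On day 0, I will move the knockout into chloramphenicol-free MA with 10 µg/mL 5-FdU, about 41 µM. Alongside it go an untreated knockout flask and wild type with and without drug. That dose rests on one haploid background, so I will also run both strains at 2.5, 5, 20 and 40 µg/mL.

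On day 7, I need a dose that has killed most knockout cells and left wild type alive. If all doses only slow growth, I will try another HSVtk substrate before redesigning the marker, and warn everyone that the schedule will slip.

The chosen flask will look finished, so I will label it to be kept. The rare cells whose repeats have recombined should grow out around day 21.

Next I will isolate clones. I want the shortened product from flanking primers, no product from cassette primers, and no growth in chloramphenicol. A clone with a broken HSVtk could survive the drug and still ruin the second selection.

My answer is therefore about three weeks to outgrowth, plus time to clone, verify and expand. I will fix the transformation date once I have a confirmed sensitive clone.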